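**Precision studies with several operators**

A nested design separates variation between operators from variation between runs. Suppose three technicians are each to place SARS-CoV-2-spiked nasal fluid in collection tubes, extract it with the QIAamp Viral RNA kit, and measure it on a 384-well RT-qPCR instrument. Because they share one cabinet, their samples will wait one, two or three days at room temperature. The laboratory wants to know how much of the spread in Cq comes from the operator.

A hasty analysis would assign every difference to the technicians, overlooking their unequal waiting times. Collecting into proteinase K water deals with this, because viral RNA in spiked nasal fluid keeps there for three days at room temperature. The dilute enzyme stays active in water beyond two weeks, so it can be dispensed beforehand. Give everyone tubes containing 1 mL at 0.4 mg/mL, and handle samples as infectious throughout. Within three days, heat each unopened tube under containment for 30 minutes at 37°C and 30 minutes at 75°C, then extract.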